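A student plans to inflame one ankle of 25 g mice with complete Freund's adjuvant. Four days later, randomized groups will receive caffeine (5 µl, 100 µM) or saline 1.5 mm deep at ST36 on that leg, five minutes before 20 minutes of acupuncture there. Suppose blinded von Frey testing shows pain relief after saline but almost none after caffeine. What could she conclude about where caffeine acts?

The main question is whether enough caffeine could escape the leg to act elsewhere. Five microlitres at 100 µM contains 0.5 nmol, or about 0.1 µg, a dose of 4 µg/kg. Even if all of it were absorbed and none eliminated, distribution through roughly 15 ml of body water would give about 30 nM. Caffeine needs roughly 10 to 50 µM to occupy half of its most sensitive targets, the adenosine receptors. The systemic concentration is therefore several hundred times too low or more. Even briefly confining the whole dose to about 2 ml of blood would give only 0.25 µM, so blood-borne action in the brain or spinal cord is implausible.

At the injection site, caffeine starts at a few times the concentration needed for half occupancy. Dilution and blood flow will reduce this over minutes, so blockade may weaken during the 25 minutes between injection and the end of needling. That would tend to preserve pain relief, however. It could explain a failure to block analgesia, but not its near abolition.

Local spread limits how precisely the site can be named. Five microlitres corresponds to a sphere about 2 mm across, and tracking between muscle fibres plus diffusion could extend this to several millimetres. That takes in neighbouring muscle, fascia and nerve branches, but an effective concentration is unlikely at the ankle, roughly a centimetre away. The saline group accounts for the puncture and injected volume.

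She could reasonably conclude that caffeine acts locally, in the tissue at or near ST36, to suppress acupuncture analgesia. This is consistent with blockade of adenosine signalling around the needle, although the experiment does not identify the receptor or cell type, or show that the effect is unique to that acupoint.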